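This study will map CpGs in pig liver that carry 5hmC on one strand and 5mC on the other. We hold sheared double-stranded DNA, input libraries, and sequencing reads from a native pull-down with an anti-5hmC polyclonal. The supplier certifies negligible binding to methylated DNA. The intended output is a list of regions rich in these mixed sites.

Pull-down reads arise when an antibody holds on to a fragment, and in a duplex that hold can depend on both cytosines of a CpG. A polyclonal may retain hmC/mC and hmC/hmC while scarcely binding hmC/C at even high doses. Neither hmC content nor the certificate predicts this, as mC/mC can also escape binding. Support comes from only one reagent, so we will compare fractions shifted for matched duplexes of these four dyads and C/C.

Even a confirmed preference would leave hmC/mC mixed with hmC/hmC. The antibody peaks will therefore not define our list.

Instead, we will capture native fragments with the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. It discriminates strongly against hmC/hmC and hmC/C, but only about tenfold against the abundant mC/mC. A parallel aliquot will thus be treated before capture with T4 β-glucosyltransferase, which blocks binding to hmC/mC. We will call peaks against input at matched depth. Peaks lost on treatment will be reported as hmC/mC candidates, and those that persist will be flagged as possible background.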